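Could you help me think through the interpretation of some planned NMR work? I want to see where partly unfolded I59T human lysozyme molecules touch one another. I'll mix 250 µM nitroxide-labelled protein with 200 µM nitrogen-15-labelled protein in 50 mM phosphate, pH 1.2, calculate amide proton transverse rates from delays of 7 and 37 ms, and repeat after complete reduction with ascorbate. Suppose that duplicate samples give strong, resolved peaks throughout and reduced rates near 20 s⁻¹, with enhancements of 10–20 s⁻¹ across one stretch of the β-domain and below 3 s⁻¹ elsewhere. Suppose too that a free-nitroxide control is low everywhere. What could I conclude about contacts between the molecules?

If this map proved wrong despite good controls, where would I look? I'd first suspect the two-point rates, since two points can't reveal a non-exponential decay and duplicates would share the bias. But rates of 20 and 40 s⁻¹ leave about 55% and 30% of the signal across the 30 ms interval, which is well suited to strong, resolved peaks. Coupling modulation largely cancels on subtracting the reduced sample. A 3% error in each intensity ratio gives roughly 1.4 s⁻¹ in the enhancement, far too little to invent 10–20 s⁻¹ along one stretch.

Next I'd ask whether the label itself creates the contact, since reduction leaves it attached. The low free-nitroxide control argues against both affinity for the probe and simple exposure of that stretch. A tethered label could still alter the association somewhat, but I see no reason to think it dominates.

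I'd conclude that the molecules make transient, preferential contacts that bring this β-domain stretch close to the partner's nitroxide, roughly within 10–20 Å while associated. I couldn't infer an affinity, a unique geometry or β-domain-to-β-domain pairing, and quiet regions might still touch the partner far from its label.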